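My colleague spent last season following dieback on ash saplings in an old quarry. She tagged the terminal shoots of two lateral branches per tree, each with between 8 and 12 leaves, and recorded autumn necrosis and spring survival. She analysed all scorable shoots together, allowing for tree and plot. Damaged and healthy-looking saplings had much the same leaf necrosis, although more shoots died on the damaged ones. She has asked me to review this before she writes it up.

Analysing all shoots together is the usual approach, and it can understate damage when the sickest trees are represented by vigorous collar sprouts with more than 20 leaves. Such shoots may largely escape necrosis and death. Her sample, however, consists of branch terminals with 12 leaves at most, so sprouts cannot explain the similar necrosis scores. Comparable leaf damage with greater shoot mortality on trees with dieback is what ordinary shoots are expected to show. She should keep the pooled analysis and report both comparisons with their confidence intervals.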